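Clathrin-coated pits can lie so close to caveolae, another kind of membrane pit, that a protein on one appears to sit on the other. I note that shuffling the image coordinates doesn't catch this, because it destroys the natural adjacency. The neighbour itself has to be labelled.

My other reading was on photosystems, which keep variable amounts of loose pigment through purification. Subtract one spectrum from another, and the excess looks like a change in built-in pigment. A further gentle gradient tests that. Both measurements confuse being alongside with belonging, and routine arithmetic fixes neither.

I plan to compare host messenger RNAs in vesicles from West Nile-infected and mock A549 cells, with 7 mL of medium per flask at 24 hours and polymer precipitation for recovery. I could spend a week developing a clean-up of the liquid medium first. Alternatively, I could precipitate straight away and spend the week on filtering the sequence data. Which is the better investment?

Virions are my loose pigment, present on only one side of the subtraction. They will precipitate with the vesicles and inflate the apparent effect of infection. Software can discard viral reads, but cannot restore the depth they consumed or tell which particle carried a host transcript. So I should clean the medium.

I haven't enough for the photosystem remedy of a gradient. What I can use is that these virions come apart with heat more readily than vesicles. I'll add RNase A to clarified medium at 1 U/mL, without detergent, before an hour at 56°C, since heat by itself leaves residual viral RNA. Next come 15 minutes at 3,000 × g, precipitation of the supernatant, and lysis in strong denaturant, for mocks too. My pilot should show intact vesicles, no plaques and a negative viral RT-PCR.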